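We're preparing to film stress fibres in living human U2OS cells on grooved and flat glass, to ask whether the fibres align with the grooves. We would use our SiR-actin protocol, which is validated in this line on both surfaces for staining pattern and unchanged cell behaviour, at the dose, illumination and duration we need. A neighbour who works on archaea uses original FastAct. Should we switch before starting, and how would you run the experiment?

Stay with SiR-actin. Your neighbour's choice makes sense for the archaeon Ca. Lokiarchaeum ossiferum, whose living cells are barely stained by SiR-actin or FastAct_X but show actin clearly with original FastAct. Its protrusions also grow at roughly half the unstained pace in FastAct movies, so its native rates have to come from unstained cells. Work on other organisms with divergent actins calls for comparing probes and checking specificity.

You have mammalian cells and a protocol validated under the very conditions you will use. You already know that the probe shows the right structures and leaves the cells' behaviour intact, so proceed as follows.

1. Seed cells from the same suspension onto grooved and flat glass. Keep them sparse enough that neighbours don't dictate their orientation, and allow equal time for spreading.
2. Add SiR-actin at your validated concentration and incubate for the usual period. Stagger the dishes so that each has had the same staining time when it reaches the microscope.
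3. Maintain your normal temperature, humidity and carbon dioxide on the stage.
4. Choose fields by a fixed pattern, and take a transmitted-light image to record the groove direction. On flat glass, use the horizontal image axis as the reference.
5. Record the far-red movies with your established exposure, interval and duration, keeping these the same for both surfaces.
6. Outline each cell and measure the angle θ between each fibre and the reference direction. Average cos(2θ) within the cell. A score of 1 means parallel fibres, a score of −1 means perpendicular fibres, and random orientations give about zero.
7. Repeat with independently seeded cultures, summarise the cells within each repeat, and compare scores between surfaces at matching times.

Use the SiR-actin you have, and report alignment directly from those movies.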